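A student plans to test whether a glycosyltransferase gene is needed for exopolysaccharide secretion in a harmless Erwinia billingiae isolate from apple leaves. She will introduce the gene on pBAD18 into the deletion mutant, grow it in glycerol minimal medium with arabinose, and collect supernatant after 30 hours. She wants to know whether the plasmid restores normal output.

Question 1. Which cultures should decide the matter, and why?

She should judge from both zero and 0.2% (w/v) arabinose, keeping glucose out and using the empty-vector mutant as her negative control. For Erwinia amylovora EAMY_2231, secretion recovers uninduced but remains near mutant levels when induced. Her gene need not act alike, but an induced culture alone could make it look wrong.

Question 2. What should she check if the induced culture rescues poorly?

She should grow wild type carrying the gene or empty vector under both conditions, measuring growth and polysaccharide per cell density. If either is lower with the induced gene than with induced vector, expression is harmful, and poor induced rescue cannot rule the gene out. The check leaves the reason for the harm open.

Question 3. What verdict follows from each outcome?

With no rescue in either culture, she should withhold judgment and try intermediate doses or the native promoter. Repeatable rescue in either counts as complementation. If only the uninduced culture recovers, she should accept the gene and measure secretion without arabinose.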